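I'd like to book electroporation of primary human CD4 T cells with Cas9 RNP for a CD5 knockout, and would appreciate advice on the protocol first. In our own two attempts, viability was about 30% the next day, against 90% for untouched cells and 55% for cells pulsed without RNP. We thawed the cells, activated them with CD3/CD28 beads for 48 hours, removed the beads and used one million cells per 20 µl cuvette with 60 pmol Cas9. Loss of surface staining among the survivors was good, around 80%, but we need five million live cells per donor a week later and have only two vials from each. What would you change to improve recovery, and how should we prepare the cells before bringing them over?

I'd start with a gentler pulse and recovery, since the pulse alone takes you from 90% to 55%. Your activation and cell number are reasonable. Assuming a Lonza 4D with P3 buffer, compare your program with EO-115 and a milder one such as DN-100. Keep cells in buffer for under ten minutes, add 80 µl of warm medium immediately after pulsing, and leave them at 37°C for 15 minutes before transferring.

The further drop points to the RNP preparation. Try 20 and 40 pmol Cas9 with a twofold excess of guide, keeping it to about 2 µl to limit glycerol. Use synthetic, modified guides, because in vitro transcribed ones can trigger toxic interferon responses.

Let's book a pilot on a spare donor, including pulse-only controls, and choose by live CD5-negative yield on day seven. If recovery stays poor, activate for 72 hours and pool more cuvettes. Even at 30% survival, three cuvettes need only about sixfold expansion to reach five million.

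For the real run, thaw one vial per donor, rest overnight, and activate at one bead per cell with IL-2. Bring the cells thoroughly debeaded, counted and over 85% viable, in medium, plus extra antibiotic-free medium containing 200 U/ml IL-2. We'll spin at 100 g for ten minutes just before pulsing. Afterwards, plate at one million live cells per ml and feed every two days.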